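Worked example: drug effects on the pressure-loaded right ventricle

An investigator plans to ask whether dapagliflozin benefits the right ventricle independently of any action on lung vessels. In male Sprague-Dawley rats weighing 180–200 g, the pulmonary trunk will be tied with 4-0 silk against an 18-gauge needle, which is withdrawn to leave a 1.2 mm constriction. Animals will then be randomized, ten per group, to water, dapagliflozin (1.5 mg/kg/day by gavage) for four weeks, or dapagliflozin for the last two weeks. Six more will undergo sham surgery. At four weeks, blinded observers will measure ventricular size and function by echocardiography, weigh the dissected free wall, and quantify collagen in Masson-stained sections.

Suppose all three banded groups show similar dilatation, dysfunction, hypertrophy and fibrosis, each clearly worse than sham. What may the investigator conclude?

Suppose we report no benefit and the drug really does help. Comparison with sham tells us that banding worked, but not that every rat carried the same load. Could tighter knots in the treated animals have hidden an improvement?

For that, both treated groups would need tighter bands than the water group, by about enough to cancel the benefit. Small differences in diameter do matter, but we tie every band against the same needle and randomize afterwards, so the surgeon cannot favour a group. Knot variation should mainly add scatter, and chance cancellation in both arms is unlikely. A Doppler gradient across the band would be a useful check, read alongside stroke volume because a failing ventricle generates less gradient.

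Going back another step, could the rats have received too little drug? Gavage gives us reliable delivery, and 1.5 mg/kg/day is within the range that produces glycosuria in rats. Urine glucose would confirm this cheaply, but failed exposure is improbable. Meanwhile, the fixed constriction does what we need, because any relaxation of lung vessels can barely unload the ventricle.

We may therefore conclude that dapagliflozin at this dose, given for all four weeks or only the last two, produced no detectable improvement in right ventricular remodelling or function under fixed pressure overload in these male rats. That argues against a substantial direct benefit in this model, with the confidence intervals showing how small an effect we could have missed. It does not establish that any benefit in pulmonary hypertension must work through the lung vessels.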